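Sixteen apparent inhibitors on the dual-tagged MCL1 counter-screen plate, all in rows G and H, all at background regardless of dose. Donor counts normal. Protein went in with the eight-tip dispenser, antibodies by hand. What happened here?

Most likely rows G and H never received protein. With a dual-tagged control, no protein means no FRET at any dose, while the hand-added antibodies still give normal donor counts. On a 96-well plate that implicates the last two tips. On a 384-well plate, many eight-tip heads serve two adjacent rows per tip, so one tip could explain both.

1. A blocked or unprimed channel is likeliest. Dispense dye or buffer into a spare plate and inspect those rows, then flush and reprime, replacing the tip or cassette if necessary.
2. The affected lines may have drawn air because the protein ran low or their inlets sat above the liquid. Suspect this if the test dispense is even, and allow more dead volume next time.

The quickest confirmation is to pipette the normal amount of MCL1, in a small volume, into a few affected wells, incubate as usual and reread. Restored signal confirms missing protein. Any vehicle wells in G and H should also have been at background. If those were normal and added protein doesn't rescue the signal, check the compound source rows and retest fresh dilutions.

Treat all sixteen as untested and rerun them, adding protein by hand if needed. Include a vehicle well in every row so that a failed tip is obvious.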